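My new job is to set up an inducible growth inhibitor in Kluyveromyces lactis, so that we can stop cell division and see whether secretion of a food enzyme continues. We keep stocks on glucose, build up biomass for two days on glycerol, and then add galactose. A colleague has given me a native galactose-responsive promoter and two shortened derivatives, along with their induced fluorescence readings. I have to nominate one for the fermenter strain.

My first thought was to take the dimmest derivative, but those readings say nothing about the two days on glycerol. Inhibitor made then would slow growth and favor cells that have lost the cassette's function.

Shortening can cost repression as well as strength. In S. cerevisiae, GALL is some 50 times weaker than GAL1 when induced and still leaks more in raffinose, probably because a pair of Gal4 sites needed for Gal80 repression is broken. I cannot assume that ranking carries over to K. lactis, so I will measure it.

Each candidate will drive a stable fluorescent protein from one verified integration. I will read steady-state signal in glucose and, above all, in our glycerol medium, subtracting reporter-free cells grown alike. Dividing by the corrected, fully induced native promoter signal puts all three leaks on one scale.

I will nominate the tightest that switches quickly, strongly and evenly enough, judging kinetics with a destabilized reporter. Then I will count arrested cells in the real strain after glycerol growth and in an uninduced control at harvest.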